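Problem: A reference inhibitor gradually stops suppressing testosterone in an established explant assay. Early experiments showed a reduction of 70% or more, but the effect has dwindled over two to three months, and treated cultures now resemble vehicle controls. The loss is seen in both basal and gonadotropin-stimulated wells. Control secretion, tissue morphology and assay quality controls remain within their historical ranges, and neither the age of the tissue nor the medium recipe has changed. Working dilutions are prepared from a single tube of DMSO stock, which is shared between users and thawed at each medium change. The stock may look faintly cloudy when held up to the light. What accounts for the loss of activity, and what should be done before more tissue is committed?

The inhibitor has most likely precipitated. DMSO absorbs water whenever the tube is opened, reducing solubility and therefore the delivered dose. Repeated thawing may also have degraded it.

1. Retire the tube and make fresh stock from powder in anhydrous DMSO.
2. Store tightly sealed, single-use aliquots at −20 °C or below, protected from light.
3. Dilute into warm medium with immediate mixing, keeping DMSO at 0.1% or less, and check for crystals.
4. Compare old stock, new stock and vehicle in steroidogenic cells such as H295R, or in spare explants. Strong suppression by the new stock alone confirms the cause.

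If both fail, verify the concentration by LC-MS or buy a new lot. Flag experiments from the affected months, and replace any test compound stocks handled the same way.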